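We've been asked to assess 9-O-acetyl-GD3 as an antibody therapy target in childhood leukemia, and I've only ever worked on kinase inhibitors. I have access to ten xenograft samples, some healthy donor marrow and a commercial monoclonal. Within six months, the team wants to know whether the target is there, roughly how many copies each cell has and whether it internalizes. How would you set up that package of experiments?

I'd build it around live-cell flow cytometry, since this glycolipid is sensitive to detergents and alkali. However, antibodies against it can also bind glycoproteins, including sialylated nucleolin in pre-B leukemia, so staining, copy number and uptake may partly reflect protein.

1. In month one, validate the antibody on MOLT-4 cells, with 9-O-acetylesterase treatment and ST8SIA1 knockout as negatives. Both can affect glycoproteins too, so also Western blot xenograft lysates with your clone and check how much blast staining survives glucosylceramide synthase inhibition.

2. In months two and three, compare xenograft blasts with marrow progenitors and T cells, which can express it. Confirm positives by lipid mass spectrometry without saponification.

3. In month four, estimate copies using saturating, directly labeled antibody of known labeling ratio and fluorescence calibration beads. Report antibodies bound per cell, since many clones are multivalent IgMs and binding may include protein.

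4. In month five, compare uptake at 37°C and 4°C over four hours using a pH-sensitive label, and confirm by confocal microscopy. If your clone binds proteins, include glycolipid-depleted cells.

Reserve month six for repeats, ideally with an IgG. Rapid uptake favors a drug conjugate, while surface retention favors immune-mediated killing.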